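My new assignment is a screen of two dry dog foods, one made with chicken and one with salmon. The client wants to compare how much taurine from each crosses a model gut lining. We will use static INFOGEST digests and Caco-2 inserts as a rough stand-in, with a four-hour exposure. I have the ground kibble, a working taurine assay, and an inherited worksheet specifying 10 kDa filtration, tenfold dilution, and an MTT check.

The worksheet's cutoff needs to become 3 kDa. A 10 kDa filtrate can leave cells viable but their barrier leaky at 1:10, which would exaggerate taurine passage.

I'll digest water in parallel and clarify everything at 4,500 × g for 10 minutes. Then I'll ultrafilter at 3 kDa and 4,000 × g for 60 minutes, keeping both spins at 4°C and checking taurine recovery. After 0.22 µm filtration, samples can wait at −80°C. Washed cells will get a 1:10 dilution in serum-free, phenol red-free DMEM, provided it doesn't mask taurine.

Experience elsewhere is mixed, and fatty kibble needs separate validation, so I'll pilot both foods for the full four hours. From resistance readings taken just before and after, I'll calculate 100 × (treated after / treated before) / (medium-only after / medium-only before). That value and viability must both reach 80% of control.

If water fails, I'll suspect digestive fluids, and if only kibble fails, its ingredients. Either means more dilution. I can't assume that either food will tolerate 1:5.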